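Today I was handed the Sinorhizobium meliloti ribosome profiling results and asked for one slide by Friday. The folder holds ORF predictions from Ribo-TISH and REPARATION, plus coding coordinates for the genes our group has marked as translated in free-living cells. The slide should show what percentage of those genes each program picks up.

My first thought was to match stops, but Ribo-TISH tends to call little fragments inside bacterial genes. The last 20 codons of a 400-codon gene would count as a success. I need gene and prediction to cover 70% of each other, so I'll run:

`bedtools intersect -u -s -f 0.7 -r -a marked.bed -b predicted.bed | wc -l`

Dividing by the number of marked genes gives my headline figure. I'll put the results for `-f 0.01` and `-f 0.9` beside it. A steep decline would suggest truncation, which I'll check in the genome browser.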